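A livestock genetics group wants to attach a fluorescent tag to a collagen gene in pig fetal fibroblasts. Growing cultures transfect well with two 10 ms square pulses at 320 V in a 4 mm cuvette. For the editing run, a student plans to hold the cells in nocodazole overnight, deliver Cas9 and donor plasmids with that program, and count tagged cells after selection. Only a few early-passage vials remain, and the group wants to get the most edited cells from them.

**Question 1. Which part of the plan most threatens the yield?**

The greatest threat is reusing 320 V. That setting was chosen for untreated cells, and prolonged nocodazole exposure can make a previously comfortable pulse lethal to most fibroblasts. Lowering the voltage by about a sixth, as from 300 to 250 V in mouse fibroblasts, can keep most alive while still delivering DNA.

**Question 2. How should the student choose a setting for arrested cells?**

She should begin with 0.7 µg/ml nocodazole for 15 hours, since longer exposure reduces survival. Each cuvette takes about two million cells in 250 µl Opti-MEM with 20 µg ethanol-washed plasmid, prepared at about 2 µg/µl.

She then tests roughly 75%, 85% and 100% of the usual voltage, here 240, 270 and 320 V, with the two pulses 10 seconds apart. The next day she calculates:

Survival = live pulsed cells ÷ live cells in an equally seeded, equally arrested, unpulsed control.

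That control separates pulse damage from the drug's own toxicity. She should select the voltage with the highest product of live cell number and transfected fraction.

**Question 3. Is there a better use of the drug, and how would she know?**

There may be. Pretreatment raises knock-in only slightly, while adding the drug at the moment of pulsing can raise apparent knock-in about fourfold. She should mix untreated cells and DNA with 7 µl of 2.5 mg/ml stock in 250 µl total, giving 70 µg/ml. Doses of 40 µg/ml or less are unlikely to help. She starts at the usual 320 V, plates into drug-free medium and replaces it after 15–18 hours.

This guidance comes from one mouse reporter line, findings differ among laboratories, and it is unproven for pig cells or endogenous genes. Before thawing the remaining vials, she should compare it with a matched control containing about 3% DMSO, score editing at about ten days, and confirm both junctions by PCR and sequencing. Surviving selection is insufficient proof.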